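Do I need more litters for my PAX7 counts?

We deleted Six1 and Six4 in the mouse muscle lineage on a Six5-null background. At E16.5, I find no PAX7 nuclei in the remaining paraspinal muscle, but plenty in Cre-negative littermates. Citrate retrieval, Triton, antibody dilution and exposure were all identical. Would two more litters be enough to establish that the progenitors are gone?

Processing everything identically and adding litters is the usual approach, but it repeats any detection failure. Removing upstream regulators may lower PAX7 per nucleus, so a stain adequate for littermates can miss the mutant cells in every litter.

Spend a few spare mutant sections on sensitivity first. Put them in acetone at −20°C for 10 minutes, let them dry in air for 10 minutes, and then block and stain normally. On neighboring sections, run citrate alone and citrate followed by acetone, with no-primary controls throughout. There is little evidence on how much acetone helps or whether it should replace citrate, so let specific nuclear signal in the mutant decide. Then use that treatment for both genotypes and count per myosin-positive area.

Before believing a remaining zero, show that the protocol finds mutant progenitors at an age or site where they survive. Use MYOD, myogenin or a lineage reporter to look for cells that differentiated or lost the marker. Until then, say only that your conditions detected no PAX7-positive cells.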